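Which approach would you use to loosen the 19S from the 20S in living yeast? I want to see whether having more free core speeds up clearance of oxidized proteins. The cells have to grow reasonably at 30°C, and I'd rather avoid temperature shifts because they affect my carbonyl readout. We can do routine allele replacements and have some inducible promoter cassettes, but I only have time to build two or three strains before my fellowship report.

My choice would be rpt3-Δ1, lacking just the last residue, combined with estradiol-inducible NAS6. The truncation weakens docking, and excess Nas6 should release more core on demand at 30°C. Avoid copper or galactose induction, since both can alter oxidative load.

Build that strain, inducible NAS6 in wild type, and the rpt5-Δ1 equivalent as a backup. Try 10 to 100 nM estradiol for three to six hours against vehicle, or use a doxycycline cassette if that's what you have. Confirm increased free core by native gel, since the effect at 30°C may be modest.

Then follow carbonyls after a peroxide pulse, with and without proteasome inhibitor (MG132 needs permeabilized or pdr5Δ cells). Blot total core and ubiquitin conjugates too, because losing 26S and inducing Rpn4 can each change clearance.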